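Read a dopamine transporter scan hastily, and you may declare a small-headed patient healthy. Resizing the brain to a template leaves that patient's striatum oversized. Scoring a fixed number of its brightest voxels then samples only the core, and the flattering value can hide disease.

Or take a memory test that credits you for calling a slightly altered picture "new". You might have spotted the alteration, or you might have failed to recall the original, so forgettable pictures can seem well discriminated. In both cases, something we weren't asking about has helped to produce the number.

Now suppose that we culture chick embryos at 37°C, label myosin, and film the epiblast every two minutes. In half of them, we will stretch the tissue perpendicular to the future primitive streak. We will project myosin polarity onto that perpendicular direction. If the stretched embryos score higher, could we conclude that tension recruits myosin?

Notice that our manipulation can move the very structures whose direction we score. Alignment could do for stretched embryos what a small head does for the patient. Imagine enriched junctions lying 30° off our axis. Swing them onto it, and the score doubles with the same myosin. We would announce recruitment after merely turning things.

So we couldn't yet conclude it. In fly embryos, a tissue-wide pull can raise projected polarity just by rotating myosin-rich junctions. Laboratories don't all agree, and for the chick we must check. Take each cell, fit a wave repeating every 180° to its junction intensities, and keep the wave's amplitude, wherever its peak points. Do this before averaging, or differently oriented cells will cancel. Compare amplitude and its rate of change between the groups, and compare the peaks' directions separately. Extra polarised recruitment should show in the amplitude, while rotation alone should show in the directions.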